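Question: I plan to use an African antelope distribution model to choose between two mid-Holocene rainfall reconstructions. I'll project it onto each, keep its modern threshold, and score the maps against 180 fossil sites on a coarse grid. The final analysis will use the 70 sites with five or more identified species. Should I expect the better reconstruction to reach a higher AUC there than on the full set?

Best answer: You would be judging a whole map from the records that pass a cleanup. Whenever passing is related to what is measured, the cleanup moves the answer. Immunologists meet this when they filter enzyme-killed bacteria for sterility: inflammatory activity can vanish too, possibly because it sits in clumps too big for the pores.

Your pore size is the five-species rule. The sites that it holds back may lie largely in country mapped as unsuitable, where absences are easy to get right. Those remaining, even without the antelope, would then sit in plausible habitat and be harder to tell apart. You could end up blaming both reconstructions for a harder test.

So don't count on a higher AUC. Removing species-poor sites can reduce AUC, specificity and the true skill statistic while increasing sensitivity and precision. That expectation rests on one species, and I can't give you a size.

For each map, tabulate how often poor and rich sites are predicted suitable, keeping presences and absences apart. Then score both maps at minimums of one through five species, reporting counts and prevalence. Prefer a reconstruction only if its advantage persists across those cutoffs.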